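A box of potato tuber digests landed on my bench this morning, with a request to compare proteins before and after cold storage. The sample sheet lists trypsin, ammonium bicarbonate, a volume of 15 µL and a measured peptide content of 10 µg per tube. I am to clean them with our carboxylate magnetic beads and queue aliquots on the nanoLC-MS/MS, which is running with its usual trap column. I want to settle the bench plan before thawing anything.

My first question is whether these need anything added before the beads. That matters for digests of around 10–250 ng, where losses, probably from adsorption, take a noticeable share of the sample. For those, with a trap in line, I would add 0.01–0.1% polyethylene glycol of mixed lengths. I would avoid substituting SDS, because a concentration that clears easily at 250 ng can ruin most identifications at 10 ng.

The sheet says 10 µg, however, and that whole amount goes into the clean-up. Whatever sticks to the plastic will be a tiny share. PEG is not expected to add identifications at this load, so I have no reason to introduce a polymer. I will run the standard additive-free SP2 procedure.

1. I will combine hydrophilic and hydrophobic carboxylate beads equally, wash them and suspend them at 50 µg/µL.
2. Each 15 µL digest gets 6 µL of suspension. That is sufficient for 10 µg, so I need not scale up.
3. I will pipette in 399 µL of acetonitrile and mix, giving the 95% needed for binding.
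4. The tubes will rest for 5 minutes and sit on the magnetic rack for 2 more before I remove the solvent.
5. I will resuspend the beads in 500 µL of acetonitrile, collect them, discard the wash and repeat once.
6. Two rounds of 54 µL of 2% acetonitrile will bring the peptides off, and I will pool them.
7. A 10-minute spin at 20,000 × g will pellet remaining beads, leaving a supernatant that I can move to fresh tubes.
8. I will concentrate and acidify that liquid, then queue our normal injection amount.

I will look over peak shapes and total signal in the first runs, as I would for any batch. Nothing here calls for a carrier pilot, so I can thaw the samples and start today.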